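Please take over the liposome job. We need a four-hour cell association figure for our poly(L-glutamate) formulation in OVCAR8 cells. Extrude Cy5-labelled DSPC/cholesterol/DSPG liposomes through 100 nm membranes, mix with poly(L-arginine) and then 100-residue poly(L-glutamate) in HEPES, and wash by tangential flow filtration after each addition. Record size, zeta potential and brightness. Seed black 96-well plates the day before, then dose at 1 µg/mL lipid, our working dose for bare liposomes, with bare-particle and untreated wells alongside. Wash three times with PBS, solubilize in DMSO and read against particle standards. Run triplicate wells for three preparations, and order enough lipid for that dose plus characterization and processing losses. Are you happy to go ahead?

Converting well fluorescence into associated lipid requires Cy5 to respond similarly in samples and standards. Polymer layers can alter its brightness, as can packing within cells, so readings from intact particles could mislead. Here, DMSO disrupts the liposomes and disperses the dye, largely removing those differences. Brightness is also recorded, and particle standards, prepared as usual in the readout solvent, account for the labelling of the material being dosed.

Free polymer could affect the comparison, since poly(L-arginine) promotes cell binding and excess poly(L-glutamate) could compete with coated particles. Filtration after each addition addresses both, while size and zeta potential should expose aggregation or failed charge reversal.

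Borrowing the dose from bare liposomes deserves some thought. Poly(L-glutamate) coating is expected to increase association with ovarian cancer cells, so a dose that works for bare particles should give adequate signal. Coated particles might approach saturation sooner, making their advantage dependent on concentration. That would matter for an affinity estimate, but the request is for association at four hours, which remains meaningful at a stated dose. The assay itself needs only roughly 0.1 µg of lipid per 100 µL well, so the order will be dominated by the processing and characterization allowances already included.

PBS washing leaves both surface-bound and internalized particles, which is appropriate for an association measurement. Untreated wells account for cellular background, though not for particles adhering to plastic. Both finished formulations should be negatively charged, however, and overnight culture leaves the plastic covered with cells and medium proteins, making a large difference in sticking unlikely.

The work can go ahead as planned. None of these risks appears large enough to justify a change, and there is reasonably good confidence that the result will represent total four-hour cell association at 1 µg/mL lipid.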